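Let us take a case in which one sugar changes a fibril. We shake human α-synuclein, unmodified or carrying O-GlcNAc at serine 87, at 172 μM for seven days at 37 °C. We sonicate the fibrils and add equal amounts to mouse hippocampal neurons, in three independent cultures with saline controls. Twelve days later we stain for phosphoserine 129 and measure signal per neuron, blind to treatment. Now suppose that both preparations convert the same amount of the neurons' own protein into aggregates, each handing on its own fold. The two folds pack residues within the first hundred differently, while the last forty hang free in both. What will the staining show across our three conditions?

Let's draw the protein as a line of 140 residues. The first hundred contain the part that packs into the fibril core, and the last forty dangle outside. Serine 129 sits well out in that tail. Our signal depends on how much aggregate forms, how much of it gets phosphorylated, and whether the antibody can reach the site. We have fixed the first of these as equal, so we only need to examine the other two.

Could the fold inherited from the glycosylated seeds hide serine 129 from kinases or from the antibody? For that, it would have to bury or tie down the tail. But our folds differ only within the first hundred residues, and the site lies nearly thirty residues beyond them on a chain that is free in both. The kinases and the antibody mainly recognize the local sequence, which is the same mouse sequence in each case. Differences in bundling or phosphate turnover might shift the intensity modestly, but we have no reason to expect one aggregate to go dark. The sugar itself isn't copied by templating, either.

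Could the added seeds distort the measurement? They start out unphosphorylated, and we add equal amounts. Some might be phosphorylated after uptake, but by twelve days the signal should come overwhelmingly from the neurons' own recruited protein. Human seeds do recruit mouse protein less efficiently than mouse seeds would, but our assumption of equal conversion already covers that.

So we expect the saline cultures to show only faint, diffuse background, with essentially no inclusions. Both fibril conditions should show clear phosphoserine 129 staining in neuritic threads and some cell body inclusions, with about the same signal per neuron. The stain will correctly report equal seeding, and its intensity won't reveal that the two folds differ.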